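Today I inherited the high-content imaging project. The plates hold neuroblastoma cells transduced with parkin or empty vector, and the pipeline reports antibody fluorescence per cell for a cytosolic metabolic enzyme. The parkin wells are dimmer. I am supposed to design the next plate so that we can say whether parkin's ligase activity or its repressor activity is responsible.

My instinct is to mutate Cys431, but that can remove repression too, so brighter wells would prove nothing about degradation. I need intact parkin with an N-terminal nuclear export signal, plated beside vector and wild type. I'll match parkin intensity, verify nuclear depletion and collect RNA from sister wells. If export restores transcript and staining, I'll favor repression. If it restores only the transcript, degradation probably contributes as well. The precedent is thin, and export would also stop nuclear degradation, so I'll check half-life before concluding.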